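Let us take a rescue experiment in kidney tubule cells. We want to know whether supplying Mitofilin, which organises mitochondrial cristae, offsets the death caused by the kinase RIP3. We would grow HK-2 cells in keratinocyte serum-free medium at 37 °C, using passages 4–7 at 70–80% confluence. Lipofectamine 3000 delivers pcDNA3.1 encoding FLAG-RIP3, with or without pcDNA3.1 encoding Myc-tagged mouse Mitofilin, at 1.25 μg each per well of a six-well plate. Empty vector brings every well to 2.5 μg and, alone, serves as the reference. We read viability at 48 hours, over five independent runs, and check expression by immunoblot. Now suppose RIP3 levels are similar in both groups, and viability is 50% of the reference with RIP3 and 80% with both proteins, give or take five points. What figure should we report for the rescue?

We first need to decide what the rescue is a fraction of. RIP3 lowers viability from 100% to 50%, so there are 50 points available to recover. Adding Mitofilin brings back 30 of them. The fraction recovered is therefore (80 − 50)/(100 − 50), or 60%. Quoting 80% would credit Mitofilin with the viability that remained without it.

The comparison is a fair one. Every well receives the same total DNA, so the burden of transfection is shared with the reference. Both test groups receive the same dose of RIP3 plasmid and show similar RIP3 protein, which argues against the second plasmid simply reducing expression of the kinase.

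We might wonder about the absence of a Mitofilin-only well. Could the protein raise the viability reading regardless of RIP3? To explain the whole change from 50 to 80, it would have to increase cell number or signal per cell about 1.6-fold within 48 hours, while reaching only the transfected cells. That is a great deal to ask of a structural cristae protein in otherwise healthy cultures. A small baseline effect would bear on how much of the benefit is specific to RIP3, but our question is how much of the loss is offset, and these groups measure that directly.

For the uncertainty, we calculate the fraction within each of the five runs, using that run's own reference, and summarise the five values. As a rough guide, five points of variation in each viability figure becomes about ten points in the rescue, which is small beside the effect.

We should report a partial rescue of about 60% of the RIP3-induced loss of viability, give or take roughly ten points, corresponding to a rise from 50% to 80% of the reference.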